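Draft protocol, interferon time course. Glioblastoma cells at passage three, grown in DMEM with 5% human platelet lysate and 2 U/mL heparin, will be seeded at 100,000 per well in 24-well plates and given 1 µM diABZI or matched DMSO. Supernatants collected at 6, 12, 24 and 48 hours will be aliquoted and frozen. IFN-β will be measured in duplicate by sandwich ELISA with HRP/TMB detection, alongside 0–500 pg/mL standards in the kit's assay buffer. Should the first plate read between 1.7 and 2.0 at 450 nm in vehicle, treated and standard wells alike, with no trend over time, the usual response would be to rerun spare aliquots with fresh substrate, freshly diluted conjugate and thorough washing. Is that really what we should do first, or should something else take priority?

The absorbance at 450 nm tells you how much TMB was oxidized, whatever did the oxidizing, so I would ask what could do that equally in every well. Your medium offers tempting candidates. Human platelet lysate may contain antibodies that bridge the capture and detection reagents, or heme proteins with peroxidase activity, and heparin might alter nonspecific binding. But your standards are in kit buffer and never meet that medium. If even the zero standard reads 1.7 to 2.0, none of these can explain the plate.

The same observation rules out the biological readings. Constitutive interferon secretion, contaminated cultures or diABZI carried into the vehicle wells could raise the samples, but could not flatten the standard curve. A badly prepared standard would not raise the samples as well. Interferon contaminating a shared diluent is conceivable, but it is a less ordinary fault than excess enzyme or spoiled substrate.

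That leaves something common to the whole plate. Conjugate that is too concentrated or poorly washed out would do it, as would TMB contaminated with HRP or an oxidant. Considerable overdevelopment could contribute, and fresh reagents with normal timing would deal with that too. A reader fault is unlikely if the wells are visibly yellow. Failed blocking or contaminated wash buffer remains possible, but the usual rerun addresses the likeliest causes together, and its failure would point you toward those.

Could a medium effect be hiding beneath that background? It could, as could a real interferon response, but this plate would provide no evidence for either. Changing the culture supplement or repeating the time course now would cost you cells and days while leaving the standards just as unreadable. Your frozen aliquots should be unaffected by a detection fault.

So yes, I am confident the usual response should come first. Rerun with fresh substrate, freshly diluted conjugate and thorough washing. To spare your samples, try those reagents on one strip of standards including the zero, and thaw the aliquots once it gives a low blank and a graded curve.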